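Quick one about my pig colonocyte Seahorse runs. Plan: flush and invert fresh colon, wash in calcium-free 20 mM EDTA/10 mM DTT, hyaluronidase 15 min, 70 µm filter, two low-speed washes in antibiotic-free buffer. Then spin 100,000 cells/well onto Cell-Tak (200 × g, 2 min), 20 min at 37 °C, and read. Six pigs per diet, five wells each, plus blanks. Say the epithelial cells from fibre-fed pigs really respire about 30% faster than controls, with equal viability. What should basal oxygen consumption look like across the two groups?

If I picture myself as one of these colonocytes, I first lose my blood supply and luminal butyrate, then EDTA loosens my attachments while DTT breaks up my mucus. By the time I land on Cell-Tak, I have been filtered, washed and spun. Detachment has started me towards anoikis, and Cell-Tak won't replace my basement membrane signals. Could that erase the diet effect? Cells from fibre-fed pigs would have to deteriorate roughly a quarter more than controls. With equal viability, identical handling and only 20 minutes of recovery, I see no reason for that. I should still be respiring during the early readings, although I may fade later.

I also wonder about the bacteria travelling with me, since there are no antibiotics and cell-free blanks would miss them. At a rough 1 fmol of oxygen per minute each, my neighbours and I consume about 100 pmol/min per well. A vigorously respiring bacterium uses roughly 0.01 to 0.1 fmol/min, so supplying even a tenth of our signal would take about 100,000 to a million of them. Most colonic bacteria are anaerobes that contribute little sustained oxygen uptake. If around 1% are active aerobic respirers, I would need roughly a hundred or more bacteria accompanying each of us. That seems unlikely after flushing, mucus removal and two slow spins that leave most free bacteria in the supernatant. The survivors also have little time to multiply before the basal readings.

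So I expect basal oxygen consumption to be about 30% higher in the fibre-fed group. If controls read an illustrative 100 pmol/min per well after blank correction, fibre-fed wells should read about 130. Individual pigs may overlap, but the group means should reflect the real epithelial difference.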